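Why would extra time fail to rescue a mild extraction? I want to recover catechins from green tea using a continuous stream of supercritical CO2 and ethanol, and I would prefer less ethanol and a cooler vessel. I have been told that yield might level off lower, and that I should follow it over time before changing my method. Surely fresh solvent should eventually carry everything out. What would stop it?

**Best answer:** The cause is unsettled. The leaf matrix may release only a certain amount under each set of conditions, however much fresh solvent passes. Alternatively, the remainder may diffuse out so slowly that the curve looks flat, although it would catch up over many hours. Either would leave you short after a run of practical length.

What happens is clearer than why. Less ethanol or a lower temperature can lower the plateau in plant extractions. Green tea shows both low plateaus and near catch-up, and results differ between labs, so your own leaf has to decide the matter.

Run both your strong and your mild settings for twice the usual time, changing collection vials at regular intervals. Assay each vial against catechin standards and plot cumulative yield per gram. Judge the extension from the mild curve itself, since it can still be climbing after the strong one has stopped.

Accept the longer mild run only if its late vials close enough of the gap to justify the time and solvent. Otherwise, strengthen the method, choosing ethanol and temperature together because their effects interact.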